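When does a missing signal mean that something was missing in life? Consider muscle set in Technovit 9100 resin. Its filaments still give X-ray peaks, but its collagen may give none, through a mechanism nobody has identified. You might diagnose a collagen defect in healthy tissue. Preparation has limited what the measurement is able to report.

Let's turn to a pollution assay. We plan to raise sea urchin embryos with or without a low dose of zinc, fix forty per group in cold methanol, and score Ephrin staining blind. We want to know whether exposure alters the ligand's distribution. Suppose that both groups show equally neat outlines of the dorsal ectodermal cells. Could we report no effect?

Both groups pass through the same solvent before anyone sees them. That sounds fair, but if processing removes a structure from every sample, it also removes any difference in that structure. The cell outlines, like the filament peaks, tell us that something came through. Our counterpart of the silent collagen, though the mechanism needn't be shared, is a set of basal projections called cytonemes. If zinc halved their length, we would never see it. In muscle the danger was inventing a defect, and here it is overlooking one. We could say only that the same tissue expresses Ephrin.

What you need to know about these embryos is that most Ephrin signal lies on those cytonemes, and that methanol and everyday formaldehyde fixatives lose them while the ectoderm stains beautifully. They survive a 20-minute fixation in PEM. A reasonable first recipe is 100 mM PIPES, 5 mM EGTA and 2 mM MgCl₂ at pH 6.8, with 4% formaldehyde. Confirm with phalloidin that your unexposed embryos retain long projections. Then fix both groups identically, and compare them in stacks extending at least 15 µm into the blastocoel.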